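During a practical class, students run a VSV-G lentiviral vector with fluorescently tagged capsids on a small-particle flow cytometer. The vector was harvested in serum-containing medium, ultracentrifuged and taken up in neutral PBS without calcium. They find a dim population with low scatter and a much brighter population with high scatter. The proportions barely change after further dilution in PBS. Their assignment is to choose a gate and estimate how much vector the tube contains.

Question 1. Why is it unsafe to count only the dim events?

Answer. The bright events may each contain many virions. VSV-G vectors can stick together in calcium-free buffer when purification leaves little serum protein per particle, forming clusters of roughly 400-500 nm. Persistence on dilution argues against separate particles crossing the laser together, but it does not establish that the events are debris. PBS leaves the serum-to-virus ratio unchanged, and clusters survive it.

Question 2. Which experiment best identifies the bright events?

Answer. Raise the amount of serum per virion. First record the vector, diluent and an identically processed mock with constant gains, threshold and flow rate, filtering only the buffer. Then add serum in steps up to 10% at several vector dilutions. Include carried-over serum in the calculation, keep pH below 7.4, and run a serum blank for every step. Calculate bright events divided by dim events after subtracting background. If the bright events are clusters, this ratio should fall and the dilution-corrected dim count should rise, most completely where serum is plentiful and vector is dilute. The supporting evidence is one laboratory's light scattering work, so the class must verify the response on its cytometer.

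Question 3. What must be checked before reporting a count?

Answer. Serum background can mimic dispersal, so filter spare aliquots at 0.2 µm. Dispersed vector should keep its signal, while clustered vector loses the large events and can lose around half its p24 capsid protein. Confirm that anti-VSV-G antibody with magnetic beads removes the bright population. Should material near 200 nm develop in alkaline, calcium-containing serum, test whether EDTA prevents it, alongside virus-free medium. Finally, count fluorescent particles in the verified dispersed sample, correct for dilution, and state the serum, pH, calcium and standing time.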